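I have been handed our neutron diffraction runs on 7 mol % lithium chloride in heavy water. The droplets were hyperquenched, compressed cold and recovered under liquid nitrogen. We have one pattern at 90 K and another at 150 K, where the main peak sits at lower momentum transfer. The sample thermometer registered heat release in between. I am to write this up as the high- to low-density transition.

Would these patterns look different if the glass had simply softened and shed its densification? Hardly, since a salty glass can do that, releasing heat, about where water transforms. Neutrons don't remove the ambiguity.

I need the glass transitions. I'll pressure-anneal fresh material (175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, quench), scan it calorimetrically just past the exotherm without crystallizing, hold near 128 K for 30 minutes, cool and rescan. Deuteration shifts temperatures slightly, so my salt-free and concentrated references must be deuterated too.

The first scan matters most. A separate, lower transition before the exotherm supports polyamorphism, even if the rescan has a big step near 140 K. One large transition in both scans, matching the concentrated reference, points to relaxation.

I'll also request patterns every 2 K to distinguish coexisting peaks from drift. Broad peaks can blur together, so calorimetry must agree. I expect relaxation at this composition, but labs disagree on the boundary, and I must check our own material. Until then, I'll report the shift and mark the mechanism as provisional.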